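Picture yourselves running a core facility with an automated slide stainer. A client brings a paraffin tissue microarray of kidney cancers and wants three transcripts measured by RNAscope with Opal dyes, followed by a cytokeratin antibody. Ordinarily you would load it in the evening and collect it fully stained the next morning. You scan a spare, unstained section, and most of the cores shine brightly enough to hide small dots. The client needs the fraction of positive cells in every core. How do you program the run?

You split the run in two, with the break just after AMP3, and in that break you photobleach with alkaline peroxide.

I know it would be easier to bleach before the probes go on and let the machine finish overnight. But that impairs staining, probably because alkali attacks the RNA you hope to detect. Your client would receive low counts and falsely negative cells. Bleach the finished slide, and you risk destroying the dyes. After AMP3, though, the amplification trees are built and sturdy enough to yield countable dots, and there is no HRP or fluorophore on the slide to harm.

So have the instrument do its ordinary pretreatment, with retrieval, protease and the kit's peroxide block in their normal positions. Let it hybridize the probes and apply all three AMP reagents with their washes. Now take the slides out and dip them in PBS. Place them flat in a clear dish of freshly mixed 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, and give them 30 minutes on a white lightbox. Wash them well in sterile deionized water and then wash buffer, because carryover could inhibit the enzyme that comes next. Reload, and run HRP, dye and HRP blocker for each channel in succession. Finish with cytokeratin, the counterstain and a coverslip.

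The support for this order is limited and qualitative, and you cannot promise that it preserves every spot. Before committing the array, therefore, take neighboring spare sections and run PPIB or POLR2A, plus dapB, both bleached and unbleached. Scan them all with the same settings. You want dimmer tissue, steady positive counts per cell and an essentially empty dapB. If the counts drop, cut the bleaching time and leave its position alone. And when another client brings tissue whose dots are already obvious, skip the bleach altogether.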